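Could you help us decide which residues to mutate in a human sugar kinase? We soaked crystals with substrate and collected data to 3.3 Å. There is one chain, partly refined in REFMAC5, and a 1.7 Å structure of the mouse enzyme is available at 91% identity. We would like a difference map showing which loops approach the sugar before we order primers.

The usual approach keeps riding hydrogens because they add no parameters, but in REFMAC5 at this resolution they typically raise R free by about half a percentage point. Your map depends on the refined model, so set MAKE HYDROGEN NO and leave X-ray weighting automatic. Run 40 cycles with ProSMART restraints from the mouse enzyme and no jelly-body restraints. Then replace them with jelly-body restraints at sigma 0.01 for 20 cycles, letting the loops relax into your data. Choose residues from that second run's map.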